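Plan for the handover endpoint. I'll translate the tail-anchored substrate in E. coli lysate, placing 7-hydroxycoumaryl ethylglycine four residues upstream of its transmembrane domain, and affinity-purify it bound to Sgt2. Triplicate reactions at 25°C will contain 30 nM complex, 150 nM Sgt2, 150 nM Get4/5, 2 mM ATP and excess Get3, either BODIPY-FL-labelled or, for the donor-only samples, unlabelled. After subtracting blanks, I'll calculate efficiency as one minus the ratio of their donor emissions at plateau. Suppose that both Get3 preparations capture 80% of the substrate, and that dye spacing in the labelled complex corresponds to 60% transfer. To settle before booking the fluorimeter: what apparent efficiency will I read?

Energy transfer dims the coumarin only on substrate that has reached labelled Get3, so the measured efficiency averages transferred and untransferred molecules. Coumarin is sensitive to its surroundings and may change brightness on leaving Sgt2, but the donor-only sample undergoes the same 80% handover to unlabelled Get3, so that change cannot masquerade as transfer. It only alters the weighting of the two populations: even a 1.5-fold brightening or dimming on Get3 would give about 0.51 or 0.44.

With similar brightness on both chaperones, the emission ratio is 0.20 + (0.80 × 0.40) = 0.52. I should read an apparent efficiency of about 0.48.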